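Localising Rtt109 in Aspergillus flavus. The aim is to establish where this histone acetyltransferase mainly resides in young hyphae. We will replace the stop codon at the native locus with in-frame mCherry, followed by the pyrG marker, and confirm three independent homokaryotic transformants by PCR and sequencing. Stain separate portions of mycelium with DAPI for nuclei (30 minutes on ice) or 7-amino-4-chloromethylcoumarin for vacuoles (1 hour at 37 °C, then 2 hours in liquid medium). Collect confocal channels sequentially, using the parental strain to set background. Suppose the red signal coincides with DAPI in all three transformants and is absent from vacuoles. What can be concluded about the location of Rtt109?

My first question is whether C-terminal mCherry could impair Rtt109, leaving me looking at a defective protein. It could reduce activity, but to change this answer it would have to move a mainly non-nuclear protein into the nucleus. mCherry has no nuclear targeting signal, and a damaged fusion would more likely be diffuse, aggregated or sent for degradation. Cleaved mCherry would likewise spread through both cytoplasm and nucleus. With expression from the native promoter, and a location that suits an enzyme acetylating histone H3, I find artificial nuclear targeting unlikely.

Could the overlap be optical? DAPI and mCherry are well separated spectrally, the channels are collected sequentially, and the parental strain accounts for autofluorescence. That leaves little room for a false signal strong enough to dominate the red channel.

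I also wonder about the different staining treatments. Chilling can slow nuclear import, but that would tend to weaken nuclear enrichment. The longer, warm vacuolar incubation allows protein turnover, but mCherry tolerates acid and proteases fairly well, so a substantial vacuolar pool should remain visible.

I would conclude that Rtt109, as reported by its mCherry fusion, resides mainly in the nuclei of young A. flavus hyphae under these conditions, with no detectable accumulation in vacuoles. The images do not exclude a minor cytoplasmic pool or demonstrate that the fusion is catalytically active, but neither is needed for that conclusion.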